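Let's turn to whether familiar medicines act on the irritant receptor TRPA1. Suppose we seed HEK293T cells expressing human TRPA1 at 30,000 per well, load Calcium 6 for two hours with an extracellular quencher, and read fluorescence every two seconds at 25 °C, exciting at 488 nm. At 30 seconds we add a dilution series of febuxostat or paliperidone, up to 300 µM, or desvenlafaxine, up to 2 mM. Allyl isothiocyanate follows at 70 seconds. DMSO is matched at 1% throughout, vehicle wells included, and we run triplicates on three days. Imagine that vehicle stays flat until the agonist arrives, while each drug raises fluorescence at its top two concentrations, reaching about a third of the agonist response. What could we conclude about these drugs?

Let's follow one cell. It sits in dye for two hours and is read at 25 °C, holding its cytosolic calcium near 100 nM against much higher levels outside and in its stores. At 30 seconds, liquid and DMSO arrive. The flat vehicle trace tells us it tolerates that, and the later agonist response tells us it is still responsive.

In a drug well, though, it suddenly meets hundreds of micromolar to millimolar compound. Desvenlafaxine and paliperidone are membrane-permeant bases that can accumulate in acidic organelles, shift internal pH and disturb membranes. Febuxostat is a lipophilic acid that could perturb mitochondria at such doses. Our cell also has its own receptors, channels and calcium stores, and can release calcium within seconds, comfortably inside our 40-second window. None of this needs TRPA1.

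Could that reach a third of the agonist response? Yes, since store release alone can give large signals in HEK293T cells, and activity confined to the top two concentrations is just what we would expect from a nonspecific effect. Weak TRPA1 agonism would look the same, however, and neither vehicle nor allyl isothiocyanate separates them. Even a reduced agonist response afterwards could mean either desensitisation or a stressed cell.

We might also wonder whether the drugs themselves glow, but they absorb mainly in the ultraviolet, so that is unlikely at 488 nm.

We can therefore conclude only that these drugs raise calcium-dye fluorescence at high concentrations in these cells. Whether they activate TRPA1 needs another test. We run the same series in parental or empty-vector cells, using ionomycin to confirm loading, and in TRPA1 cells with a blocker such as A-967079. A response that needs the channel and disappears with the blocker supports weak agonism, while one that persists is independent of TRPA1. Even true agonism here would occur far above therapeutic free plasma concentrations.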